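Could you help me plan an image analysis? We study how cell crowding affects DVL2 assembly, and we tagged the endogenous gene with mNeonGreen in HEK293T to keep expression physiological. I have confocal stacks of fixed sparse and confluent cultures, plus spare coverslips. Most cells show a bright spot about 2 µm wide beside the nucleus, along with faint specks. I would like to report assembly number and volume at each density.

Such spots can form without overexpression because HEK293T cells make adenoviral E1B-55k, which collects endogenous DVL2, AXIN1, APC and tankyrase into typically one 1–4 µm perinuclear aggregate. That would dominate your volumes. Labs differ in how often they see these bodies, and location proves nothing, so check by staining your spare coverslips for E1B-55k. Segment that channel in 3D, fill its holes, and report overlapping DVL2 objects separately. Then confirm any crowding effect after E1B-55k knockdown and in a line lacking the protein.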